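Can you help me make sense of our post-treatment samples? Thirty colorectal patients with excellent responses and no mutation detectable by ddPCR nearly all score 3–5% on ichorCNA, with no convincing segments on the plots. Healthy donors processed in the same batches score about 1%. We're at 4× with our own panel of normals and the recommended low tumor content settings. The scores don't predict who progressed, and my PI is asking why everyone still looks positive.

Those scores are most likely a background floor. In some datasets ichorCNA plateaus at 3–5% even with good depth, a panel of normals and low tumor content settings, and healthy donors can understate that floor. It can fit small coverage waves as copy number changes, and at 4× a true 3–5% in a typically aneuploid colorectal cancer should usually show some arm-level shifts. The negative ddPCR and lack of association with progression point the same way.

The cause isn't established, but there are three possible reasons the donors score lower:

- The patient DNA differs from your normals. Treatment, tube type, processing delay and storage can change fragment lengths and coverage bias, which shared library batches won't fix. Compare insert sizes, GC curves and handling records, then rebuild the panel from similarly handled samples, ideally independent treated patients in lasting remission.
- The donors may be in the panel of normals. If so, they are being corrected against themselves, so rescore each with a panel that excludes it.
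- The patient libraries may be noisier because of low input. Compare duplication, unique reads and the MAD in the params files, and downsample donors to match. More sequencing won't rescue a low-complexity library.

The quickest check is a heatmap of bin-level log ratios for all patients and donors. The same waves across patients, particularly in GC-rich regions such as chromosome 19, indicate shared bias. Real residual disease should follow each patient's own pretreatment or tumor profile. Check this for anyone well above the floor, since ddPCR tests only one locus and can miss disease. Also look at whether the near-zero solution fits almost as well as the selected one.

I'd do that heatmap and the held-out donor test first, then rerun with the better panel, masking recurrently noisy bins. Set the positivity threshold on matched, known low-burden patient samples outside the panel, without looking at outcomes. If the floor persists, report these samples as "unquantifiable, no tumor-derived copy number signal detected" and use tumor-informed tracking of multiple mutations, since residual disease is often below 0.1%. A model adding fragment lengths, trained on ddPCR allele fractions and validated on held-out patients, may quantify below the floor, but is unproven for residual disease.

You can tell your PI that the scores don't establish that anyone is positive, and that patients who later progressed probably had levels below what this assay can see.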